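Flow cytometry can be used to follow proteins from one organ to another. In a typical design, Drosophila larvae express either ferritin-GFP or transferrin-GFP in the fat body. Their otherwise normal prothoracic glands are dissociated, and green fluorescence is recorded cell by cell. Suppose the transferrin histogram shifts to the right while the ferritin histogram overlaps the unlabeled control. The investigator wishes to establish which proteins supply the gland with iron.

The overlap is inconclusive. Dividing tags per carrier by iron atoms per carrier gives about 1 for transferrin but roughly 0.001 for ferritin. GFP may also hinder uptake, although neither explanation is proven.

Measure delivery instead. Culture AGBE-knockdown glands, which are iron-starved but traffic vesicles normally, in donor hemolymph for 24–48 hours. Usable iron lowers their red heme-precursor fluorescence and Alas transcript relative to medium alone. Ferritin is implicated, indirectly, if this rescue requires iron-fed donors, persists after donor transferrin-1 knockdown, and is not reproduced by ferric ammonium citrate.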